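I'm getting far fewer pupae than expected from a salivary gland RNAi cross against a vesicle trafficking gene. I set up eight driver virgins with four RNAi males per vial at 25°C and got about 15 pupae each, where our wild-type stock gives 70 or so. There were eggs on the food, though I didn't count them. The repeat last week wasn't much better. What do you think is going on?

My best bet is that the knockdown is killing embryos or young larvae. Many salivary gland drivers are also active in other tissues, where losing a trafficking gene can be lethal. The other candidates are unfertilised eggs or poor laying, since your wild-type stock isn't a matched control. Check for balancers too, because each balanced parent halves the share of knockdown animals, and your 15 could all be balancer siblings.

To tell these apart, set up your cross alongside driver x w1118 and w1118 x RNAi, using parents of the same number and age. After two days of mating, collect eggs on yeasted juice plates, line up 100 per cross and count hatching 30 hours later. Then move 50 larvae into each vial and count pupae.

If only the knockdown fails to hatch or pupate, it's lethality. Try 18 to 22°C to weaken Gal4, or add tub-Gal80ts and shift from 18 to 29°C in second instar. For late gland function, Sgs3-Gal4 is cleaner because it starts in mid third instar. Confirm with an independent hairpin to exclude an off-target effect. You can also test the driver with UAS-hid on moist yeast paste, where glandless larvae can pupariate. If all die, suspect expression elsewhere and try GawB-derived hsp70-Gal4 at 25°C, which is active in the glands without heat shock.

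If a control also lays or hatches poorly, suspect the parent it shares with your cross. Use well-yeasted flies three to five days old, or reverse the cross.

Scale up only if survival is normal, since survivors of a lethal cross may have the weakest knockdown.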